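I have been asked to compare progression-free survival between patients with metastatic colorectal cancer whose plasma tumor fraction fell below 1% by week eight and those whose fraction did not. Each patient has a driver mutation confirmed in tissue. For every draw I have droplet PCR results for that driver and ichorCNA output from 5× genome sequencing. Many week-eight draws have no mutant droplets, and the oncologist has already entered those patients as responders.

The survival curves depend on those labels, so I will start there. An undetected driver tells me about one locus, and the plasma could still hold substantial tumor DNA. Nor can I simply apply the 1% cutoff to ichorCNA. It stalls near 5% in some datasets, while in others it reaches zero with tumor DNA still present.

I need our own floor. I will process healthy plasma that was left out of the reference panel, plus patient plasma independently known to have little tumor, since donors alone may score too low. I will also correlate the two assays within quartiles of positive allele fraction to see where tracking stops.

Any supposed responder well above the floor may be a PCR miss. Before looking at survival, I will compare that profile with tissue and neighboring draws. Values on a plateau get labeled unquantifiable.

If our floor exceeds 1%, these estimates cannot support the requested split. I would then propose a cutoff above the floor and compare survival with and without the discordant patients.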